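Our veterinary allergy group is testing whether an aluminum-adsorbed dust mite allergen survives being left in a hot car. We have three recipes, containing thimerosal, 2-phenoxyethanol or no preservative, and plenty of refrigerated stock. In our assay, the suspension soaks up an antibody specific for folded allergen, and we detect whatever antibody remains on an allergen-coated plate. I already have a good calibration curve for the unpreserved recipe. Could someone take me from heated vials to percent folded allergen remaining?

You need three references, one unstressed sample of each recipe. Centrifuging clears the aluminum, but dissolved preservative lands on the plate. Thimerosal can pull down the maximum optical density (OD) and change the slope without any heating, probably by acting on the coating or antibody. Since pale wells imply plentiful allergen, your existing calibration could disguise a loss. Dividing by starting values will not reliably repair a mismatch in shape.

1. Keep each reference at 4 °C, with the same allergen, adjuvant, buffer and preservative as its heated vials.
2. Set coating and antibody concentrations by checkerboard titration. Choose dilution steps of about 1.5- to 2.2-fold that span the curve.
3. Fit the three unstressed curves freely and compare plateaus and slopes. Phenoxyethanol at up to 1% is less likely to distort them, but share a standard only where curves coincide.
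4. Process references and heated samples together. Block each suspension 1:1 in casein with 0.05% Tween-20 for one hour, make identical serial dilutions, add antibody and rotate overnight at 4 °C.
5. Centrifuge at 1,600 × g for three minutes and assay the supernatants on your coated plate.
6. Describe each reference with OD = bottom + (top − bottom)/(1 + (x/EC50)^slope), where x is nominal allergen concentration. For heated vials of that recipe alone, carry over the plateaus and slope and estimate EC50.
7. Confirm that the points follow that shape, then calculate percent remaining as 100 × reference EC50/sample EC50.
8. In every recipe, require known dilutions to recover at 80–120%, with relative standard deviations no greater than 20%. Establish your quantification limit before reporting low values.

Compare recipes within a single run to avoid daily drift. A matched reference hides any damage the preservative does immediately, so retain the unpreserved arm and test allergen-free placebo dilutions for interference.

Support for this approach is narrow, covering brief heating of other antigens on aluminum phosphate. Steps 3 and 8 will help show whether it suits your allergen.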